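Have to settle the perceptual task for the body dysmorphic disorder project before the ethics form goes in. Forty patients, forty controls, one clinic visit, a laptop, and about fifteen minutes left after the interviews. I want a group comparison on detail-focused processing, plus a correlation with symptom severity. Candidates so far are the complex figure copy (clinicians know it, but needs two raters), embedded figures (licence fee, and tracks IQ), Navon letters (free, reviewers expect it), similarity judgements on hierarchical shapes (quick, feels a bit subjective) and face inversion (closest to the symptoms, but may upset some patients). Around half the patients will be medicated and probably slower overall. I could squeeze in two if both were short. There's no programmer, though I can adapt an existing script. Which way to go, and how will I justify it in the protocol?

I'd use similarity judgements as the primary measure and a short Navon task as secondary. The severity correlation needs stable individual scores. Similarity choices tend to retest around 0.7, whereas Navon RT differences manage only 0.3 to 0.4, even when their split-half reliability is high.

1. Allow five minutes for about 32 Kimchi and Palmer trials, run first with standard first-impression instructions, and score the proportion of local choices. Pilot for ceiling effects, since dense figures push most people towards global.

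2. Allow seven minutes for Navon letters, with practice and about 128 trials, for the group comparison only. Analyse log RTs to reduce the influence of general slowing. Both tasks are easy to adapt from a PsychoPy script.

The protocol could say: "Kimchi and Palmer's hierarchical shape task provides a brief, automatically scored measure of local preference that does not depend on response speed. It is the primary measure because preference tends to be more stable across days than Navon RT differences. Navon letters are included as the conventional measure. Neither involves appearance-related images."

Analyse the tasks separately, as they correlate poorly, and prespecify a medication sensitivity analysis. You have 80% power for about d = 0.63 between groups and r = 0.43 within patients, so call the correlation exploratory.

Swap Navon for face inversion if your hypothesis is specifically about appearance, adding a distress procedure. The complex figure is only worth the raters if organisational strategy matters to you.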